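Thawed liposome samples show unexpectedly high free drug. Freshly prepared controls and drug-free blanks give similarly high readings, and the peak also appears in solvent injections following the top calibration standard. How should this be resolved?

This is most likely autosampler carryover, since the peak appears in solvent after the top standard. The free drug results can't yet tell you anything about thawing.

1. Inject the top standard followed by four fresh solvent blanks. Diminishing peaks confirm carryover, while steady peaks suggest contamination, so replace the diluent, vials and mobile phase.
2. For carryover, lengthen the needle wash and use a solvent that dissolves the drug well, adjusting pH if needed.
3. If it persists, run the gradient without injecting. A peak implicates the column or mobile phase, so flush strongly and change the guard. Otherwise, inspect the needle seat and rotor seal.
4. Once blanks are below 20% of your lowest standard's response, recalibrate and rerun fresh, thawed and drug-free samples.

If only the drug-free preparations still show a peak, check for contaminated separation filters or a coeluting excipient.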